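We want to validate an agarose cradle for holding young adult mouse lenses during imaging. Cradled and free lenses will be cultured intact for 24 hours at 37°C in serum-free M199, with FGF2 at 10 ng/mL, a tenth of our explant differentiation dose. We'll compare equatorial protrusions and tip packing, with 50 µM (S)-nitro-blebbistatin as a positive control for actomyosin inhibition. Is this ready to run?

Nearly, but your test for disturbance takes place in a medium that acts on the very features you score. Diluting a dose intended to induce change doesn't guarantee that it merely maintains. If it still holds the readout down, two conditions can look alike when they would otherwise differ.

FGF2 suppresses basal protrusions, so at your dose both sets will start from an abnormally quiet, compact baseline. If the cradle costs fibers their lamellipodia, you could miss it and approve a holder that disturbs them.

A whole mouse lens needs only about 1 ng/mL for a day. At 5–25 ng/mL, protrusions are already further suppressed and tips more tightly packed, so don't scale from explants. Cut FGF2 tenfold in every dish. Reduce nitro-blebbistatin to 40 µM too, because 50 makes fibers abnormal. As the supporting evidence is mainly qualitative, add freshly fixed lenses, and judge the cradle once your free lenses match them in both the smooth hexagonal zone and the lamellipodia behind it.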